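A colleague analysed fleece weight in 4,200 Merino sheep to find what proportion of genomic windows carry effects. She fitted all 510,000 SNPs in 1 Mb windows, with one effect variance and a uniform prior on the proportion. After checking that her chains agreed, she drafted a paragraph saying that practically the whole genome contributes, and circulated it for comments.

The paragraph is not yet supported. When markers so greatly exceed records, this model can include nearly all windows even for a much sparser trait, most likely by fitting residual noise. Every chain can make that same mistake. Switching to window-specific variances would only anchor the proportion to its initial value, because windows could then be silenced without leaving the model.

She should keep the common variance and re-estimate the proportion on about 50,000 evenly spaced SNPs, which leaves the underlying biology unchanged. For an included window with m SNPs, she should set SNP inclusion to min(1, 10/m), and she should start chains at 0.04 and 0.4. She can then fix the proportion at its posterior mean and return to the full panel with min(1, 2/m) and a recalculated variance prior.

This remedy rests on limited simulation evidence, so she should verify it using traits with known proportions simulated on her flock's genotypes. If those are missed, she should try fewer markers or present a range of assumed proportions.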